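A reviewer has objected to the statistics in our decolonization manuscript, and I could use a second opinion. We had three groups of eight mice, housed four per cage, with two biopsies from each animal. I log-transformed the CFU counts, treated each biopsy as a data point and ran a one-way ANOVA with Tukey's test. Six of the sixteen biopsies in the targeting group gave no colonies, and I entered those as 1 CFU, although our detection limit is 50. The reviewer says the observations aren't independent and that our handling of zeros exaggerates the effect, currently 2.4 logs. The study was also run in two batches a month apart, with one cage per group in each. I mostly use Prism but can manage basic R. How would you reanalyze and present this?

The reviewer is right on both points, although a sizable effect should remain. Entering 50 instead of 1 for six of sixteen biopsies raises that group's mean by 0.64 logs, making the reduction about 1.8 logs, assuming the comparator had no zeros.

- In Prism, set negative biopsies to 50, log-transform, and average within each mouse and then each cage. Assuming cagemates shared a treatment, the cage is your experimental unit. Analyze the six means by two-way ANOVA with treatment and batch, without interaction, keeping Tukey's comparisons.

- As a sensitivity analysis, use a censored mixed model, since substitution understates variability. In R's brms, use `logCFU | cens(censored) ~ treatment + batch + (1 | cage/mouse)`, with negatives entered as log10(50) and marked "left", and the rest marked "none". Use and report weakly informative priors, because six cages say little about cage variance.

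- Plot one point per mouse, with symbols for batch, bars for cage means and a line at the detection limit. Report the reduction with its 95% confidence interval, each batch's result and the number of biopsies below detection.

The cage analysis has only two residual degrees of freedom, so significance may disappear. If so, acknowledge the limited replication. If the paper hinges on this result, add a batch with more cages, housing two mice in each.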